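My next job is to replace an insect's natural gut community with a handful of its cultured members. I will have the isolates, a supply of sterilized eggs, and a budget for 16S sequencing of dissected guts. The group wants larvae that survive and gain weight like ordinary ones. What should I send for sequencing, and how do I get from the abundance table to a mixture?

If I rushed to RNA to avoid counting dead cells, I could build a harmful mixture. In onion maggots, RNA-based ratios give lower survival than no bacteria, yet DNA-based ratios give normal survival. So my volumes will follow the DNA shares, with every culture at equal density.

Labs disagree on how the two profiles compare, so I'll sequence both from shared pools and, if the recipes diverge, try both at one dose beside natural-community and germ-free larvae. I'll keep whichever reproduces natural survival and weight, and rework the ratios or strains if neither does.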